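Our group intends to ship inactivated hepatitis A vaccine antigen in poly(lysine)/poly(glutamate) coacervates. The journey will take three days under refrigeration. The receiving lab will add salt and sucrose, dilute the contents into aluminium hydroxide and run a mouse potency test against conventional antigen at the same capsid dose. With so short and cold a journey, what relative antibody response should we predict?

The part I'd examine comes after the journey, when the shipping material becomes an ingredient of the dose. Substances that hold a cargo by charge remain charged after release. They can stay on it or settle on the next surface offered, so an undamaged cargo may still perform badly.

For you, the surfaces at stake are the capsid's antibody sites and the aluminium hydroxide. If polypeptides occupy either, potency could read low, and you might go hunting for a cold-chain failure that never occurred.

My tentative prediction is less IgG than the conventional antigen gives. That is what happens with a parvovirus recovered from this polymer pair and injected with alum, even unheated and still infectious, so I wouldn't count on a polycation boost. The reason is unproven, and extending it to another nonenveloped particle is a suspicion, with no size attached.

Before shipping, encapsulate and release a sample on site. Compare its antibody binding in solution with free antigen at equal capsid concentration, where a drop would suggest masking. Measure adsorption to alum with and without polypeptides, using an alum-free blank to account for sedimenting droplets. Then immunize with this untravelled sample, free antigen in buffer and free antigen in release solution, at matched doses. That should show whether the formulation loses potency before it leaves the building.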